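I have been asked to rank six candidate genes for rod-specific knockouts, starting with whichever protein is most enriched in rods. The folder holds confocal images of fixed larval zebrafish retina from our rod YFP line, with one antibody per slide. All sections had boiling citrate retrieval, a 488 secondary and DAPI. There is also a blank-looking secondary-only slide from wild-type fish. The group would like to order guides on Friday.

What stops me is that all six antibodies were read in the channel where YFP appears. Hot citrate can quench GFP yet leave rod YFP bright, so I could end up ranking reporter brightness. The wild-type blank cannot expose that. Nor will the pattern help, because a cytosolic reporter fills a cell just as a cytoplasmic protein does. For now, I must list rod expression as undetermined for every candidate.

Reports of survival are mixed and cover few lines, so I need to see what ours does. I will image unstained transgenic sections before and after our retrieval, using the original exposure, and compare them with treated non-transgenic siblings. If the rods drop to background, the green channel was usable after all.

Otherwise, I will redo the six stains in far-red, identify rods by YFP, and require each signal to vanish in same-line sections lacking primary. Lithium borohydride is no dependable shortcut, as YFP can outlast that too. The guide order should wait, or we may spend months knocking out a gene that rods never express.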